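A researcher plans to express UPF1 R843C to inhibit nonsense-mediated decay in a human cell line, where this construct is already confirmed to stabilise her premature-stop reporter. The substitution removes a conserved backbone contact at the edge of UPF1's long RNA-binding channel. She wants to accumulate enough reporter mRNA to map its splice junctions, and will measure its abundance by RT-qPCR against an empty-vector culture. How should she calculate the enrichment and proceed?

The usual approach is to use the mutant on the strength of its cellular phenotype, which goes wrong when that phenotype is taken as proof of lost RNA binding. The isolated R843C helicase domain can give a nearly normal pulldown band at micromolar concentrations. Reports vary by laboratory, so anyone wanting a non-binding control must check it against wild type and RNA-free beads.

Here, only reporter stabilisation is needed, and that is established in this cell line. The ordinary calculation applies, as its derivation shows.

Let the reporter be made at rate s and decay with rate constant k. Its abundance M follows dM/dt = s − kM, so at steady state M = s/k. With synthesis unchanged, the enrichment is M(mutant)/M(vector) = k(vector)/k(mutant). This depends on how much decay slows, and requires no assumption about how tightly the mutant holds RNA.

In qPCR with doubling at every cycle, product after n cycles is proportional to M × 2^n. The signal crosses a fixed threshold at cycle Ct, so M is proportional to 2^(−Ct). Dividing by a reference transcript corrects for sample input and gives 2^(−ΔCt), where ΔCt = Ct(reporter) − Ct(reference). The ratio between cultures is therefore 2^(−ΔΔCt), where ΔΔCt = ΔCt(mutant) − ΔCt(vector).

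The procedure follows directly.

1. Transfect replicate cultures with R843C or empty vector under the established conditions.
2. Harvest them together, extract RNA and treat it with DNase.
3. Reverse-transcribe equal amounts, including controls without reverse transcriptase.
4. Amplify the reporter and a reference unaffected by this decay pathway, using primers with efficiencies near 100%.
5. Calculate 2^(−ΔΔCt) for each replicate pair.

She should use R843C as planned, without adding a binding assay, and take the enriched RNA forward for junction mapping.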